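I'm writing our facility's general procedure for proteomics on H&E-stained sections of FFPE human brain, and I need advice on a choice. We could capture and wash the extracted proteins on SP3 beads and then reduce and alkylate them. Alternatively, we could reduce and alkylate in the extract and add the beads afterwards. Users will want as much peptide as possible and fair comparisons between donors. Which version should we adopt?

Adopt the first. It recovers about as much peptide from stained brain as you would get from unstained brain, and the resulting profiles group by donor. The second, though conventional, forfeits up to 80% of the yield and makes profiles group by stain. Eosin is the likely culprit, as a nuclear stain on its own does not have this effect.

Write the procedure this way.

1. Collect the section, record how much tissue it contains, and extract in SDS/Tris.
2. Add beads and acetonitrile to capture the proteins, then complete all washes. State prominently that no DTT or iodoacetamide goes in before this is done, since experienced users will add them by habit.
3. Take up the beads in digestion buffer and reduce. A reasonable first setting is 10 mM DTT at 50 °C for 45 minutes.
4. Cool to 22 °C and alkylate, initially with 20 mM iodoacetamide for 45 minutes in the dark.
5. Digest with trypsin and report peptide yield for the amount of tissue used. Identification counts cannot replace this figure, because they stay similar when equal peptide amounts are injected.

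Include a short acceptance test to run before scarce specimens are committed, and whenever someone brings another tissue, frozen or microdissected material, or different staining, alkylation or clean-up chemistry. Have them share lysates of matched H&E and unstained sections between both versions and compare yields from equal tissue inputs. Low H&E yield confined to the conventional version means reordering solves it. Equal yields throughout mean the conventional version loses nothing there. Low H&E yield in both calls for a peptide standard spiked into each digest, to separate dye interference in the assay from a loss that reordering won't fix.

Make clean-up before reduction and alkylation your default for H&E-stained FFPE brain.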